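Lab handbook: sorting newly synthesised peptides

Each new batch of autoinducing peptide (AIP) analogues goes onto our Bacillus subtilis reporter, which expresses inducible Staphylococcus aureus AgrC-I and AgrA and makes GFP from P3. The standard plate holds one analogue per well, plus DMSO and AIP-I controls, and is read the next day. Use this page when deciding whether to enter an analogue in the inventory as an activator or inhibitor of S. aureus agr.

1. Compare AIP-I with DMSO first, because basal AgrA activity can leave only a twofold window.
2. Include AIP-III alone. It inhibits natively but can reach about 70% activation here, showing how hosts can disagree.
3. Score (sample − DMSO)/(AIP-I − DMSO) using blank-corrected fluorescence per OD600, so that background is excluded.
4. Retest every analogue together with AIP-I, because an apparent activator that lowers this signal may be a native inhibitor.
5. Confirm entries in an S. aureus reporter, since neither direction nor size necessarily transfers.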